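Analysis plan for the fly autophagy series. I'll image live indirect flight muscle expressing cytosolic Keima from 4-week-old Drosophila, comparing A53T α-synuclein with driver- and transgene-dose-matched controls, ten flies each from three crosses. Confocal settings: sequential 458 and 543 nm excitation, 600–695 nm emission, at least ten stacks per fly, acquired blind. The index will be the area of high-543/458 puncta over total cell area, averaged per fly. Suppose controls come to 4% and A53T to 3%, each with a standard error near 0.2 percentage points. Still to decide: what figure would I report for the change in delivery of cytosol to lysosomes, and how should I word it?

Your index depends on high-ratio puncta really being lysosomal, so it is worth asking what else could produce them. Keima shifts strongly towards long-wavelength excitation only in acid, and a cytosolic protein reaches such compartments essentially through autophagic routes. Aggregated Keima at neutral pH would be bright without having a high ratio. Autofluorescence or movement between scans could add false puncta, but these would have to differ between genotypes by a quarter of the entire control signal to explain your result. That is unlikely with matched expression and identical imaging, and a shared background would slightly understate the proportional fall. Some puncta may be acidic late endosomes or amphisomes, but those belong to the same delivery pathway.

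The other consideration is that Keima resists lysosomal proteolysis, so the area reflects accumulated delivery rather than an instantaneous rate. That is how the reporter is meant to work, and with age-matched flies it affects only the wording.

I would report a reduction of about 25%. The absolute difference is 1.0 percentage point with a standard error near 0.28, giving a rough 95% interval of 12–38% for the relative reduction. You could write: "Delivery of cytosol to lysosomes, measured as the fraction of cell area occupied by acidic Keima puncta, was about 25% lower in A53T flight muscle than in matched controls at four weeks (3.0 ± 0.2% versus 4.0 ± 0.2%, mean ± SEM across flies)."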